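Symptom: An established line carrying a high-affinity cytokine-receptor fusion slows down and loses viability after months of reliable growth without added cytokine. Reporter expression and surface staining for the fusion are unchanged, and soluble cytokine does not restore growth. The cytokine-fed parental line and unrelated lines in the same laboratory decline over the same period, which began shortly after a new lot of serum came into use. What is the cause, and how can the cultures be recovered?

The new serum lot is the most likely cause. Unrelated lines are declining too, the fusion is still expressed, and soluble cytokine does not rescue growth, so there is no reason to rebuild the construct. The lot may support growth poorly, contain an inhibitor, or have been damaged during storage or heat inactivation.

To confirm this, split the parental line and one unrelated line into freshly prepared media that differ only in serum, comparing the suspect lot with the old one or a proven lot from another laboratory. Seed at equal density and count viable cells daily for two or three passages. Include a freshly thawed early vial, handled separately, because damaged cultures may recover slowly.

- If only the new lot performs badly, withdraw it and ask the supplier for a replacement.
- If the existing cultures struggle in both sera but the fresh thaw thrives, suspect mycoplasma. Run a PCR test now in any case, and discard positive cultures and their opened reagents.
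- If even the fresh thaw fails in both, replace the basal medium and glutamine, try another incubator, and independently check carbon dioxide and temperature.

The cleanest recovery is to thaw stocks frozen before the serum change into proven serum, since prolonged stress can select for altered cells. If no stock exists, spin the survivors gently, at about 150 to 200 g for five minutes, and reseed in a small vessel, at roughly 300,000 to 500,000 viable cells per mL for a suspension line. Temporarily using 15 to 20 percent good serum can help. Allow one to two weeks, then confirm doubling time, fusion expression and cytokine independence before banking. Repeat any important experiments performed during the decline.

Before the next serum purchase, test two or three lots for at least three passages on the most sensitive line, reserve a year's supply of the best, and keep some frozen as a reference.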